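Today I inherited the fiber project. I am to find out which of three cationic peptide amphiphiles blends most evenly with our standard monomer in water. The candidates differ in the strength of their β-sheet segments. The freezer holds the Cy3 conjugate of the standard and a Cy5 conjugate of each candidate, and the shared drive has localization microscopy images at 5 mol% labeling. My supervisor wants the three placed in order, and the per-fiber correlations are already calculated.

I should image each pair with the dyes reversed and let unlabeled samples decide the order. Keeping Cy3 on the standard looks controlled, but each monomer may respond differently to its dye, shifting the correlation's mean and distribution. The evidence is narrow, so I need my own check.

That means four more conjugates and six co-assemblies altogether. I will keep the histograms separate. If reversal changes the order or rivals the gaps between candidates, I won't rank from images.

For unlabeled blends, I will titrate with base to the circular dichroism plateau near 220 nm, varying the standard's mole fraction x at constant total concentration. Values of θmix − [xθstandard + (1 − x)θcandidate] beyond replicate error suggest mixing. Zero tells me little if the pure signals match.

I also need equimolar blends and pure fibers diluted 100-fold into D2O. Provided fibers persist and masses are distinguishable, I can follow each monomer's deuteration by mass spectrometry from minutes to days. Converging kinetics suggest mixing. My supervisor gets a qualitative order wherever both measurements agree.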